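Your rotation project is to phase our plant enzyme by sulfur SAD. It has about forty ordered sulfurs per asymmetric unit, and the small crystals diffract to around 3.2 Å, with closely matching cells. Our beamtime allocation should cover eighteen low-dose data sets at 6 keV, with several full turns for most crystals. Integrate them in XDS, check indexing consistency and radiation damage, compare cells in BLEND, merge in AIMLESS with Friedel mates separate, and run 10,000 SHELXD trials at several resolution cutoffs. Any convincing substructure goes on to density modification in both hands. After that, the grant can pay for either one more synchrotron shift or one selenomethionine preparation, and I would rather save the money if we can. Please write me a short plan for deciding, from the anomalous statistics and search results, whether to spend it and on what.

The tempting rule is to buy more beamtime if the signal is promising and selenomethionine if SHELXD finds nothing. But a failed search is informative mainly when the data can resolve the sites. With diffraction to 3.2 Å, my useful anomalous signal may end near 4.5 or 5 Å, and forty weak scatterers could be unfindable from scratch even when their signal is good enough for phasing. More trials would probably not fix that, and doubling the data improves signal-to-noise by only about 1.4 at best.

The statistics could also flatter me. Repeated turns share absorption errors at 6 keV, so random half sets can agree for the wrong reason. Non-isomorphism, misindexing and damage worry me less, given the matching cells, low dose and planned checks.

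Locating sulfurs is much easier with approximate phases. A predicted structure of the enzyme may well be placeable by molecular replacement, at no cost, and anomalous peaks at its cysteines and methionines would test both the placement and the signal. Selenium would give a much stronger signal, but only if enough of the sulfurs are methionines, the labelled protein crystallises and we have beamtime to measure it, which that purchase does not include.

The statistics might also understate what we have. Which step do all my reasons for spending share, and can I vary it for free? They all pass through AIMLESS, where a scaling error of a percent would rival the sulfur signal itself.

Logic goes no further than that doubt. Only experiment, and little of it so far, indicates that conventional merging can hide the signal even at very high multiplicity, and that phenix.scale_and_merge can sometimes recover enough to find most sites. Comparing the two merges will reveal whether this applies to us.

I will merge the full unmerged collection both ways, keeping Friedel mates apart and checking that short sweeps are retained, and run SHELXD on each. If neither yields a buildable map, I will try the predicted model with the better merge. Success by any route saves the money. Failing that, correlation between separate crystal groups in the better merge decides: a real, rising signal earns the shift, while a weak, flat one favours selenomethionine, given enough methionines and collection time.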